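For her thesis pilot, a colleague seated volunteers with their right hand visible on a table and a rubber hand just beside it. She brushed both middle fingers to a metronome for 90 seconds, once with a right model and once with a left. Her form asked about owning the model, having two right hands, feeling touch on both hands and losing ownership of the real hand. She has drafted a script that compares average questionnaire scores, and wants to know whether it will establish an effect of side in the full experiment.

The usual first attempt is exactly this single average, but it can bury the effect she wants. When the real hand is visible, synchronous brushing can produce touch on both hands about as strongly with a left model as with a right one, although ownership falls. Mixing the touch ratings in can cost around half the statistical power. Separating them is the most valuable change she can make.

1. She should score her four topics separately and name rubber-hand ownership as primary. Its wording should be neutral, such as "The model felt like my hand," since anyone might deny having two right hands while looking at a left one.
2. She should record her predictions beforehand: the left model will lower ownership, with little change in duplicated touch. Strong touch ratings would not imply ownership or a failed control.
3. With order counterbalanced, she should calculate each person's right-minus-left ownership difference, O, and test t = mean(O)/(SD(O)/√n), on n − 1 degrees of freedom.
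4. She should calculate the corresponding touch difference, T. Claiming that side affects ownership more than touch requires testing O − T against zero, with both rated on the same scale.
5. To claim that touch is unchanged, she needs an equivalence test, showing that the 90% confidence interval for mean T lies within preset bounds. Evidence for preserved touch is sparse, so a small drop remains possible.
6. She should check ownership independently by comparing skin conductance responses when each model is threatened. This subtler effect needs roughly 50 participants, about twice what the ratings need, and pilot data can refine those numbers.
7. She should compare ratings of touch on both hands at once with ratings of touch alternating between them. She should also confirm that the real hand still feels owned, because evidence on that point is mixed.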